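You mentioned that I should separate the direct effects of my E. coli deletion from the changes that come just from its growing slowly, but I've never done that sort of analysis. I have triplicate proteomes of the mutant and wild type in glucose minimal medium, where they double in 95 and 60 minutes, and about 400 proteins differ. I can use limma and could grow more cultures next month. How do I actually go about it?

The best approach is to measure how the wild-type proteome changes with growth rate, then ask which proteins in the mutant depart from that trend. Your present data can't separate the two, because genotype and growth rate change together.

- Next month, grow the wild type at four or five rates spanning the mutant's 0.44 per hour and its own 0.69, in triplicate. Titrating glucose uptake keeps the carbon source constant, but needs an engineered strain. Different carbon sources, such as glucose, glycerol, succinate and acetate, are easiest, and using several keeps any one substrate from dominating the trend.
- Grow fresh mutant cultures alongside, ideally in two or three of those media. Harvest in steady exponential growth at the same low OD, measure each culture's growth rate, and randomise the preparation and run order.
- In limma, fit log2 intensity with the design ~ growth_rate + genotype. The genotype coefficient estimates the change beyond that expected from growth rate. Start with 5% FDR and a 1.5-fold effect, and plot your hits against growth rate to catch curved or substrate-specific responses.

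If you have chemostats, running both strains at the same dilution rate, say 0.2 per hour, is a cleaner comparison, although glucose limitation may mask a phenotype seen in excess glucose.

Meanwhile, take several published wild-type, steady-state E. coli proteome datasets, each spanning at least twofold in growth rate. One dataset's slopes reflect its own errors and media, and often differ from another's even in sign. Calculate each protein's log2 slope against growth rate separately in each, average the slopes with weights of 1/SE² (SE is the slope's standard error), and multiply by your difference of minus 0.25 per hour. Plot your observed log2 changes against these predictions. Proteins near the diagonal, probably including ribosomal ones, are consistent with slow growth, and those far from it are your provisional shortlist. Where the datasets disagree, leave the protein undecided until you have your own cultures.

What survives is specific to the deletion, but may still be indirect. Confirm the best candidates by complementation, ideally with an inducible copy, since direct targets tend to respond before the growth rate recovers.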